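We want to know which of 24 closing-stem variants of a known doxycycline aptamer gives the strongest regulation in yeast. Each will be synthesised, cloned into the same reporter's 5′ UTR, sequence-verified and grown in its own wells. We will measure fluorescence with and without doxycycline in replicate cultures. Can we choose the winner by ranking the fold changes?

Every variant reaches the assay by individual synthesis. In general, the chance of finding a strong switch equals the chance that it gets tested, multiplied by the chance that the test recognises it. After Capture-SELEX, the first factor can be tiny, as it is for one strong doxycycline aptamer, probably through poor hybridisation to the capture oligonucleotide. That risk is what justifies bead checks and a supplementary column selection.

Here the first factor is one for all 24 variants, leaving only ordinary measurement error. Divide background-corrected fluorescence without drug by that with drug, rank the replicate means, and take the best variant with adequate drug-free expression.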